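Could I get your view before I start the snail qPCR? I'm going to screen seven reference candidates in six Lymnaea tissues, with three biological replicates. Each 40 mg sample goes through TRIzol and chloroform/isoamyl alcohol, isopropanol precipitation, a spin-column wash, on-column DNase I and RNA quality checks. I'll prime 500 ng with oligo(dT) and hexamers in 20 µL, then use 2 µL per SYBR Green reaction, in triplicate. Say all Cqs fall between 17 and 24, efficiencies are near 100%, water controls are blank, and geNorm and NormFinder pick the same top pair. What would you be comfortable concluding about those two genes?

I first wonder what those blank water controls actually exclude. They rule out contaminated reagents, but not genomic DNA, which could vary between tissues and so would not necessarily cancel. Each reaction contains cDNA from 50 ng of RNA. If DNA survived at a generous 1% of that mass, I would have roughly 500 copies of a gigabase-sized genome, giving a Cq somewhere around 28 to 30. That is at most several percent of the signal at Cq 24 and negligible at 17. To disturb the ranking appreciably, DNA would need to come within two or three cycles of the cDNA, which is unlikely after both TRIzol partitioning and DNase. A no-RT reaction for each tissue would document this, but I would not expect it to change the winners.

Next I ask what else differs between tissues when I load the same 500 ng. The mRNA fraction may vary, and mucus or pigment could affect reverse transcription. The column wash and good efficiencies make serious inhibition unlikely, and any effect shared by all transcripts cancels in the gene ratios. Such a shared shift is also invisible to both algorithms, so I would be establishing relative stability, without showing constant copies per cell.

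Could the pair simply be co-regulated? That can flatter genes in geNorm, but NormFinder is less susceptible unless much of the panel moves together, so their agreement is reassuring.

I would be comfortable concluding that these are the most stable two of your seven candidates across these six tissues under the conditions sampled. Provided their stability values are acceptable, with geNorm M ideally below about 0.5 or up to about 1 across dissimilar tissues, I would normalise to their geometric mean. I would recheck them before extending that choice to treatments, other ages or other tissues.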